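Adding galactose makes a short sugar chain leave an anion-exchange column earlier, while adding glycerol-phosphate delays it. An enzyme alternating the two can therefore make products that hide in the starting material's peak, until a dense gel separates them. Molecules that behave alike in one test need not be alike.

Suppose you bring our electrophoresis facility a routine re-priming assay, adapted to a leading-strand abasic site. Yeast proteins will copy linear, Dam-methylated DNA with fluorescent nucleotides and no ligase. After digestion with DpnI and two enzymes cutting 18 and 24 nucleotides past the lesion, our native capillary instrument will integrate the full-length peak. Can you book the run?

That peak reports only size and survival, and everything matching on those counts is integrated together. Re-primed daughters are the expected occupant, like the starting material. Lagging-strand daughters may be the hidden chains, since they can resist cuts near 20 nucleotides for reasons still unknown. We suspect that your lesion is no exception, which would inflate re-priming.

Unlike the column user, you also need to change the sample. Space three sites from about 20 to 85 nucleotides, because restart gaps can reach beyond that. Submit digests with one, two and three enzymes for native and then denaturing gel separation. Skip confirmation by a far-downstream cut, which cleaves either daughter. Book the capillary once you have the shortest window whose survivors show stalled and restart strands and no Okazaki fragments.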